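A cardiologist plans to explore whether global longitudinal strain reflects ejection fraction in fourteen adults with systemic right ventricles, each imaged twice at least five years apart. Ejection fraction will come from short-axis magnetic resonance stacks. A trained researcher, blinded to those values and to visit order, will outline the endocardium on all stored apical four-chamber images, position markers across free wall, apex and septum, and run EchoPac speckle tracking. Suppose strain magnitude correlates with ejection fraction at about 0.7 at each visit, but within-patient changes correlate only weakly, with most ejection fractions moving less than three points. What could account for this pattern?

The two correlations draw on different amounts of real variation. Between patients, ejection fractions may span twenty points or more, comfortably exceeding measurement error. Within patients, most changes are under three points, roughly the repeatability of magnetic resonance in a heavily trabeculated right ventricle. Subtracting visits removes the stable differences between patients while combining the errors of both measurements.

Manual tracing could make strain depend on the analyst. However, one trained, blinded reader's consistent bias largely cancels on subtraction, and tracing cannot be overwhelmingly noisy if both visits give correlations near 0.7. Random retracing error remains, perhaps one or two strain points as a rough estimate. That is enough to obscure small changes, since a three-point shift in ejection fraction might correspond to only about one strain point.

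Acquisition differences need not cancel, because imaging plane, frame rate, equipment and loading may change over five years. A uniform offset would leave the correlation untouched, while patient-specific differences add noise. Similarly, four-chamber strain misses circumferential shortening, which is important in systemic right ventricles. This helps explain an imperfect correlation at each visit, but substantial remodelling is not needed to explain the weak correlation of changes.

The likeliest explanation is therefore that ventricular function changed too little relative to measurement error, with only fourteen patients making the estimate still less precise. Strain reflects ejection fraction moderately well across these patients. Whether it tracks real deterioration remains open and would require a cohort with changes clearly exceeding both methods' repeatability.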